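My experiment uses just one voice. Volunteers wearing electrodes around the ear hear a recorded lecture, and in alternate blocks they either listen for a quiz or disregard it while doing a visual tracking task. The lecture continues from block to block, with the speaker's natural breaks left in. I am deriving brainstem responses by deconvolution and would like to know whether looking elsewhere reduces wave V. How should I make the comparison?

Those natural breaks matter, even without a second talker. Stopping and restarting speech evokes large cortical responses that depend on attention. Deconvolution can spread them through the brainstem window as a slow baseline shift, imitating a task effect on wave V.

Average unmasked 1–20 Hz EEG around pauses, grouped by duration and task, to find which lengths evoke responses. Expect even half-second gaps to matter. Then take the causally filtered 30–2000 Hz EEG and zero it throughout those pauses, keeping the timeline intact. Apply the same mask in both tasks before deconvolving, and report the fraction zeroed, because heavy masking can shrink the response.

You also need to replay identical lecture segments under both tasks, in counterbalanced order. Different material from one speaker can change amplitude by itself.

Evidence for this correction is limited and may not transfer exactly to your electrodes. Plot long negative lags with and without masking, and compare the 4–9 ms peaks only after any slow separation between tasks has disappeared.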